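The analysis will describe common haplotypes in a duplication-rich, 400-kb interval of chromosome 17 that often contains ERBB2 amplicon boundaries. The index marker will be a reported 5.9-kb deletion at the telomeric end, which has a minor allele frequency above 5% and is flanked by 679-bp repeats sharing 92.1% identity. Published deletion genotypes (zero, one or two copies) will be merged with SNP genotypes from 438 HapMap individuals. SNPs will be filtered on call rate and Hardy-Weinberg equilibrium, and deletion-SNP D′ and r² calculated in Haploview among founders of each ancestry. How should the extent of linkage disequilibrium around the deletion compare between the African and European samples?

My starting point is population history. African populations have retained more haplotypes and more ancestral recombination, whereas the bottleneck in European ancestry left longer shared segments. At a rough 1 cM per Mb, markers 20 kb apart recombine once per 5,000 meioses, so over thousands of generations I expect strong disequilibrium across tens of kilobases, usually well short of 400 kb.

Could the flanking repeats regenerate the deletion often enough to erase that pattern? At 92.1% identity, 679 bp contains about 54 differences, or one every 13 bp. Efficient homologous recombination generally needs a couple of hundred nearly identical bases, so these are poor substrates. Even a generous rate of one deletion per million meioses is roughly 200 times below the crossover rate across 20 kb. A common deletion here probably descends from one or a few old events.

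I also wonder whether the genotypes could be counting paralogous copies. That would need to affect a substantial share of carriers to overturn the comparison. A 5.9-kb segment scored as zero, one or two copies fits a single biallelic locus, and the SNP filters should remove the worst paralogous assays. Mendelian transmission in the HapMap trios offers an easy check, but duplication nearby is not enough for me to distrust the calls.

Carrier numbers are the resource most likely to run short. With roughly 60 to 110 founders per population, a 5% allele appears on only 6 to 11 chromosomes. That can inflate distant D′ values, so I would rely on their confidence bounds alongside r².

I expect disequilibrium around the deletion to extend further in Europeans, with a longer block and probably better tagging SNPs. In the African sample it should decay sooner, with shorter blocks and more diverse haplotypes.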